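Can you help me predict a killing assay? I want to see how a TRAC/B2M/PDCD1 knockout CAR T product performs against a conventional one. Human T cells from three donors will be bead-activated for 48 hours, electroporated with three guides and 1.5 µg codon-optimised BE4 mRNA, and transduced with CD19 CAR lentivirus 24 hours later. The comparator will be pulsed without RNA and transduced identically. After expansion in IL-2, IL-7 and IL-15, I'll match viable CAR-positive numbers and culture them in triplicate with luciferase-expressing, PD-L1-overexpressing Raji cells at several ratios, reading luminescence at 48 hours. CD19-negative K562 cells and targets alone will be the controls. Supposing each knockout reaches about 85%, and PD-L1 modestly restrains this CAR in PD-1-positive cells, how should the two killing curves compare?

The CAR recognises CD19 directly and carries its own signalling domains, so it needs neither the endogenous TCR nor the T cell's HLA class I. Losing TRAC and B2M should therefore leave CAR-mediated killing largely intact. Matching viable CAR-positive numbers also compensates for differences in transduction or recovery after editing.

The relevant difference is PD-1. Conventional CAR T cells will upregulate it on meeting Raji cells, and 48 hours allows time for PD-L1 to restrain further rounds of killing. About 85% of the edited cells will escape that inhibition, so the product should recover most of the modest activity that PD-L1 takes away.

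The comparator does retain its TCR, and Raji cells are allogeneic and HLA-positive, so could alloreactive killing cancel that advantage? Only a small fraction of unprimed T cells, roughly a few percent, will recognise a given mismatched line, whereas every CAR-positive cell can recognise CD19. Two days gives those clones little time to expand. They may add a little killing on the conventional side, but are unlikely to reverse the comparison.

Both products should therefore give strong, dose-dependent killing, with luminescence falling relative to targets alone as the effector-to-target ratio rises, and little killing of CD19-negative K562 cells. At high ratios the curves should converge near complete killing. They should separate most at low to intermediate ratios, where each T cell must kill repeatedly and inhibition matters most. Donors may differ by more than the products do, so compare the curves within each donor, treating the triplicates as technical replicates.

Expect the triple-knockout curve to sit modestly to the left of the conventional one, reaching the same killing with somewhat fewer cells and a similar maximum.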